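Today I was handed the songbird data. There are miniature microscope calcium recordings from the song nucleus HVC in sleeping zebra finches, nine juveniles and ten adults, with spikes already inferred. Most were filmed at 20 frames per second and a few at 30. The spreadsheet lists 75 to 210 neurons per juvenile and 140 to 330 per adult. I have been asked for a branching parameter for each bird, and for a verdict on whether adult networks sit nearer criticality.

My instinct is to run multistep regression on all the cells, since it is meant to cope with subsampling. But that promise concerns spikes dropped at random. I have a fixed handful of neurons whose spikes are added up within slow frames, and that combination pulls m down, severely below around 100 cells. The juveniles could look less critical purely through their lower yield. I need a common count, and it has to be large, because at small counts the error also changes with the true m.

First I will total each bird's spikes into A(t), regress A(t+k) on A(t), and fit the slopes with r_k = b·m^k. The lags will cover the same time span for everyone, several times τ = −Δt/ln(m), with Δt the frame interval.

Sleep may drift, so I will also fit a line and an exponential with an offset. A recording goes if the line beats the plain exponential, the offset more than halves the squared residual, or the two τ values are separated by over twice the smaller. I will not discard an obvious decay just because its mean r_k misses significance.

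Then comes the part that matters most. I will draw many random subsets at several sizes per bird and plot m against size. If everything is flat, I can skip matching. Otherwise, with ages masked, I will pick one count where the curves settle. I expect 125 or more, but that guide comes from one model, so my plots decide. Birds below it leave the main comparison, and I will list the losses by age.

Each remaining bird gets its mean over repeated draws, labelled a probable lower bound, especially if its curve keeps rising. I will convert the faster recordings to 50 ms using m_ref = m^(50/33.3).

Matching is sensible but unproven, so before giving a verdict I will try other counts, including 75 to bring everyone back. I will also shuffle time and make sure the slopes collapse to about zero.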